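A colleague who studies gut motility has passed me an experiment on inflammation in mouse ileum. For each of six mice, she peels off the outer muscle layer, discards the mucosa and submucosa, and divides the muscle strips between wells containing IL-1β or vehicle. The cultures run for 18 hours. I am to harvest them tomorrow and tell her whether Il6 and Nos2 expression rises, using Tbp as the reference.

I should lift the strips straight into lysis buffer and run a standard paired qPCR comparison.

An overnight ileal culture does make me pause, because full-thickness pieces drop their villi into the well. The response can leave with those villi, so they have to be spun down and assayed apart from the wall. But villi are part of the mucosa, and she removes that before anything enters the plate. These strips have none to lose. Her question concerns the muscle layer and the cells living within it, which is what my forceps will pick up. A separate RNA sample from the medium would double the extractions without helping to answer it.

Tomorrow's work will go in this order.

1. I will set the plate on ice at 18 hours and handle each animal's treated and vehicle wells together.
2. I will dip each strip in cold PBS, transfer it to lysis buffer, and homogenize it thoroughly. Muscle is tough, so complete disruption deserves the most care.
3. I will purify the RNA with a DNase step, check its concentration and integrity, and reverse-transcribe equal amounts.
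4. I will run Il6, Nos2, and Tbp in duplicate, including controls without template and without reverse transcriptase. I will also confirm that Tbp holds steady with treatment.
5. After averaging duplicates, I will calculate ΔCq = Cq(target) − Cq(Tbp). Subtracting the vehicle ΔCq from the IL-1β ΔCq gives each animal's ΔΔCq, and its fold change is 2^−ΔΔCq, provided the assays amplify with close to full efficiency.

I will test the six ΔΔCq values against zero and send her the geometric mean fold change with its confidence interval. Should a gene stay flat, I will report that no induction was detected in the muscle at 18 hours. The usual follow-up would be to check the cytokine stock and sample earlier.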